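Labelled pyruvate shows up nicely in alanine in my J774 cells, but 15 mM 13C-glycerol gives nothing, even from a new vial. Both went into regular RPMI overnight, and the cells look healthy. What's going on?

Most likely the glucose in your medium is preventing glycerol labelling. Regular RPMI contains 11 mM, and in J774 cells even a few mM can leave amino acids unlabelled while the cultures look healthy. Glucose may inhibit glycerol uptake as well as dilute the label, though the mechanism is uncertain. Pyruvate enters by another route and is only one step from alanine, so it labels well regardless.

Grow the cells with glucose as usual, then wash and switch to glucose-free, pyruvate-free RPMI with 10% dialysed serum, normal glutamine and 20 mM uniformly labelled glycerol. Harvest at about six hours and check viability, because prolonged glucose withdrawal harms these cells. Add back 1 or 11 mM glucose in parallel wells to confirm the cause. Include a labelled pyruvate well and a no-tracer control. Rinse quickly in cold saline, extract in cold 80% methanol, and measure glycerol-3-phosphate, lactate and alanine.

If alanine stays unlabelled without glucose, look at glycerol-3-phosphate (M+3 for uniformly labelled tracer):

- If it is labelled, glycerol is entering but being diluted downstream or used for lipids.
- If it is unlabelled, uptake or glycerol kinase is probably limiting. Check Gk expression against mouse liver.

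Even without glucose, expect much weaker alanine labelling than from pyruvate. Use 13C-glucose if you just need to label glycolytic products, or examine lipid backbones if glycerol's fate is the question.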